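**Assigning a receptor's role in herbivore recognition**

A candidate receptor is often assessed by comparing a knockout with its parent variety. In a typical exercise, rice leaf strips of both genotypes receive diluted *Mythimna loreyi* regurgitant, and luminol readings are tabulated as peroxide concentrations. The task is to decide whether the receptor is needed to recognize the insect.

These readings arise when peroxide from the tissue drives a light-producing reaction. Crude regurgitant suppresses that light even at 1:500, so a responsive parent and an unresponsive knockout may look identical. Extra dilution weakens the stimulus, and heat is an unlikely remedy for a small inhibitor.

Before judging the receptor, repeat the assay with regurgitant dialyzed across a 3.5 kDa membrane. Apply the retained material at 1:100 and follow both genotypes, with water controls, from baseline through five hours. The verdict then concerns recognition of the large elicitors that the membrane retains.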